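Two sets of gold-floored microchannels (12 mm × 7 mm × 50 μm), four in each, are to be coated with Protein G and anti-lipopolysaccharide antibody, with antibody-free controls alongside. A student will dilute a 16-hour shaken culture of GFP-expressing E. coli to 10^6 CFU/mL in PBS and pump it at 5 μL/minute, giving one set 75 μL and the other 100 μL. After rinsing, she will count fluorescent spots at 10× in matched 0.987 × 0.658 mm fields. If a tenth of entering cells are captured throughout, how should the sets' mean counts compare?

The two volumes deliver 75,000 and 100,000 cells, of which 7,500 and 10,000 are captured. Each field covers 0.649 mm² of an 84 mm² floor, or about 0.77%.

If the comparison came out wrong despite clean antibody-free controls, one unseen step would be the conversion of cells into spots, since neighbours or clumps can merge at 10×. However, even the higher loading gives only about 120 cells per mm², typically tens of micrometres apart, so chance overlap should affect roughly 1% or less. Shaken E. coli is usually mostly single cells and pairs, and any existing clump counts as one CFU as well as one spot. Clumping would distort the ratio only if it increased substantially during the extra five minutes, which is unlikely in dilute PBS.

The controls would also miss a shortfall in delivered volume. The channel holds just 4.2 μL, however, and subtracting all of that from both sets would only move the ratio to 1.35, with the inlet tubing primed as usual.

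The 100 μL set should therefore average about 1.33 times the count of the 75 μL set: roughly 77 versus 58 spots per field if capture is even. A lengthwise gradient would alter those counts, but matched fields preserve the ratio.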